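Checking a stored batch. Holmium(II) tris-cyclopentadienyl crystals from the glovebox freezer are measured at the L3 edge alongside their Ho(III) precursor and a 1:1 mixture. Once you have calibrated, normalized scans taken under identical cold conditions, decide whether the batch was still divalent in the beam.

A glance at peak positions could condemn good crystals, because their added 5d electron lowers the peak only about 0.5 eV.

1. Calculate d²μ/dE² with identical grids and light, equal smoothing, so that shoulders become comparable minima.
2. Identify the precursor's extra minimum near 8073 eV, 2–3 eV below its peak, because reduction removes this feature.
3. Verify that the mixture shows it weakly, since noise could otherwise explain its absence.
4. Report predominantly Ho(II) if the batch lacks it at comparable noise. Give no percentage, because the check is qualitative.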